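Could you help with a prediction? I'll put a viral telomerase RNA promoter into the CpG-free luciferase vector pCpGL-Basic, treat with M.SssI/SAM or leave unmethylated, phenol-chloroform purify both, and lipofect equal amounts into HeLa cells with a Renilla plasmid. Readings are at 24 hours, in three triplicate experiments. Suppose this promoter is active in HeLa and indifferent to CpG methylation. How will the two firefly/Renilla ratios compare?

M.SssI methylates CpG cytosines wherever they occur, so in an ordinary reporter it could suppress expression through the luciferase gene and backbone. pCpGL-Basic has no such sites, which confines methylation to the insert, and this promoter is indifferent to it. The Renilla plasmid never meets the enzyme, and any bacterial Dam or Dcm methylation is shared by both samples.

The treatment could still alter the DNA physically. Incubation can introduce nicks, and M.SssI can relax supercoils in magnesium-containing buffer. To mimic convincing repression, this would need to leave much of the plasmid substantially less effective, a loss that Renilla would not correct. However, relaxed circles still transfect and express, and extensive linearization or degradation is unlikely with a clean enzyme. Any effect should be modest, and a mock incubation without SAM would largely match it.

Carryover could also impair uptake, but phenol-chloroform strips off the enzyme, while the usual ethanol precipitation and wash remove nearly all SAM, salts and solvent. Residual phenol could inflate the absorbance used to measure DNA, but both samples undergo the same extraction, and any general toxicity would affect Renilla as well. Neither is likely to create an appreciable difference after ordinary cleanup.

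The two firefly/Renilla ratios should therefore be about equal at 24 hours, with methylated divided by unmethylated close to 1, within normal transfection scatter. Both should lie well above the ratio for promoterless pCpGL-Basic.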